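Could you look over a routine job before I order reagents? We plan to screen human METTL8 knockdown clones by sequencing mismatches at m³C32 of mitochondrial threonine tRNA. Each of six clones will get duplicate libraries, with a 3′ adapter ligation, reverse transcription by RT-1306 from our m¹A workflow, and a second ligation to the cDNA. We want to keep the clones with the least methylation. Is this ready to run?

One component has come across from another assay, where it earned its place on a different substrate. Being selected for one obstacle shows that an enzyme handles that obstacle. It says much less about the next one, where an ordinary enzyme may do as well or better.

RT-1306 was evolved for a methylated adenine, and you are asking it to report a methylated cytosine. It does give mismatches there, so the screen may well work. But you could be settling for a somewhat weaker signal, with less room to separate partial knockdowns, while believing that you have the strongest available.

At m³C, the ordinary M-MuLV derivative ProtoScript II reads through with strong misincorporation. It gives slightly more mutations than RT-1306 or HIV-1 RT, and stops less than HIV-1 RT. Nobody knows why, and the order might shift with another sequence context or better buffers for the HIV enzymes.

I would switch to it before starting. Use its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C. Keep your cDNA ligation, which retains stopped products. Include the parental line, where this site can show roughly 75–80% mutation, mainly C-to-T, and rank the clones by how far they fall below it.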